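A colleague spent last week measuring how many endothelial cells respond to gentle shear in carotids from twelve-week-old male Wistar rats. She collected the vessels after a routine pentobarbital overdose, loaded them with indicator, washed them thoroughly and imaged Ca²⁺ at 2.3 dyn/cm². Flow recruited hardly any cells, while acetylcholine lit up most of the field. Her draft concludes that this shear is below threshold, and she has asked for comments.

The conclusion is premature, because this shear should activate nearly every cell. Check which pentobarbital was used. Pentoject can almost abolish flow signalling despite washing, yet leave acetylcholine responses largely intact. Euthatal appears to spare flow signalling, though the evidence comes from one laboratory. Verify perfusion, then repeat using rising CO₂ at the approved fill rate, followed by femoral exsanguination. If injection is necessary, record the brand and batch, and compare that product with CO₂ in a few rats. Judge it by the response to flow alone, since passing the acetylcholine test cannot clear it.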